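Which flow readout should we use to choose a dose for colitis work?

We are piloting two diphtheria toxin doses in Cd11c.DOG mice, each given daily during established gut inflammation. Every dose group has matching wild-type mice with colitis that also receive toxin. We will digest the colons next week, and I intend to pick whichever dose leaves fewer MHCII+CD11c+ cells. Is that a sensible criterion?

Choose the dose by the loss of resolved conventional DC subsets. Count XCR1+ cDC1s and CD26-high cDC2s per colon, and calculate 1 − (mean treated count / mean control count) for each. Count CD64+ inflammatory cells separately, using several markers to distinguish macrophages. In inflamed lung, repeated CD11c-directed depletion can push inflammatory DCs so far above control levels that neither total nor CD11b+ DC counts fall. Your criterion could therefore reject a working dose. That evidence does not establish the same effect in colon, so plot subsets beside totals to check.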